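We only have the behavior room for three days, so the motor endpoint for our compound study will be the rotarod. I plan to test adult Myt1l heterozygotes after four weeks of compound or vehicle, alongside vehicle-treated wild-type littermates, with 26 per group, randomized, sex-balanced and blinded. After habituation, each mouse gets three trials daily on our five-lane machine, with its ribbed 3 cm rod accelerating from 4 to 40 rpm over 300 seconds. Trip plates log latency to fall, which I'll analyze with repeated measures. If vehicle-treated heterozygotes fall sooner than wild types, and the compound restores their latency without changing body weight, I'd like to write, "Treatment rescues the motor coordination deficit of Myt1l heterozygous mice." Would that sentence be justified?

The design is strong on bias: littermates, randomization, sex balance and blinding are all in place, and 26 per group should resolve a reasonably large effect. Body weight influences latency, but it cannot explain a treatment effect if the compound leaves it unchanged. Three days of testing mixes initial performance with learning, although the repeated measures will show whether the groups start apart or diverge.

The apparatus needs more thought. The ribs provide traction for walking, but on a 3 cm rod they also provide a handhold. A mouse that can no longer keep pace can cling and ride around, and the trip plate registers nothing until it lets go. The logged latency is therefore time spent walking plus time spent hanging on.

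Would that merely add noise? Only if clinging were equal across groups, and nothing stated establishes this. A neurodevelopmental mutation could reduce grip or muscle tone, so heterozygotes might lose their footing at the same speed as wild types and simply drop sooner. A compound that improved grip would then restore latency with no change in weight or coordination. The rod gains 0.12 rpm per second, so a mouse failing at 20 rpm and riding five turns gains about 15 seconds. Whether these mice do so is unknown, but the plate records could never reveal it.

The sentence would therefore not be justified by trip-plate latency alone, though the remedy fits within the three days. I recommend keeping the design, filming all five lanes, and prespecifying the primary endpoint as time to the first full passive rotation or fall, whichever comes first, scored blind. If both the deficit and its restoration hold on that measure, the sentence is supported, with "on the accelerating rotarod" added.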